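# Cleave the tag before comparing knock-in and wild-type protein by Western blot

A small tag can make a protein look depleted on a Western blot. In knock-in mouse brain, GluA2 carrying a roughly 5 kDa insert (biotin acceptor peptide, TEV protease site and linker) runs as a smeared doublet with less signal than wild type. Cleaving the tag restores a single band at the wild-type level. Blotting only untreated lysates would therefore suggest a false expression defect.

The weak signal depends on the attached tag, but how is unknown. The peptide itself or a modification on it could be responsible. Cleavage restores the signal either way, so if your tag has a TEV site, cleave before quantifying.

1. Choose an antibody against the part of the protein retained after cleavage.
2. Prepare lysates from several animals per genotype, avoiding SDS, heating and iodoacetamide, which inactivate TEV.
3. Split every lysate, including wild type, and incubate with TEV or vehicle for 1 hour at 30°C. A generic starting point, which needs piloting, is one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT.
4. Denature afterward and blot all four conditions together, within the linear range.
5. Quantify the whole band region, including smears, and normalize to loading. Calculate knock-in/wild-type ratios with confidence intervals, and estimate abundance from the cleaved samples.

To check whether your protein needs this routinely, compare cleaved and vehicle ratios. First confirm that cleavage gives one band near wild-type size, removes anti-tag signal and leaves wild type unchanged; otherwise, fix the digestion. If the ratio shifts beyond replicate scatter, keep cleaving. If both ratios are near one with narrow intervals, ordinary blots suffice. If the cleaved ratio stays low, the reduction may be real, so confirm it independently. This detects distortion by the tag, but not its mechanism.

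The artifact is known for this one N-terminal insert on GluA2. Whether it extends to other proteins, tags or insertion sites isn't established, and some tagged lines do express less protein.

Ordinary blots remain right for untagged proteins in the same lysates, such as GluA1 or PSD-95. In this line, immunostaining with the 15F1 GluA2 antibody shows no deficit without cleavage and is a workable independent measurement. Use uncleaved samples to assess the tag itself, because normal total protein does not mean that every molecule carries a usable tag. The lower GluA2 band is enriched in vesicles and shows no biotin labeling.

If your tagged protein looks reduced, cleave the tag before concluding that expression is low. If you cannot, report only reduced blot signal until you have measured abundance another way.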